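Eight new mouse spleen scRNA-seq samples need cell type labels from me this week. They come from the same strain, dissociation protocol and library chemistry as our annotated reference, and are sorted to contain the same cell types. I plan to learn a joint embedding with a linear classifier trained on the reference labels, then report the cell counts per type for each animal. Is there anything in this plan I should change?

The classifier loss makes me pause, because I know it disappoints when labels have to travel from RNA to scATAC-seq. There it usually gives no clear gain, and with about half of methods it increases confidence on ATAC cell types that the reference lacks.

But what is my query here? It is RNA, prepared just as the reference was, with the same set of types. The classifier will be applied to the kind of measurement it learned from, and every type has a correct label available. This is ordinary supervised annotation, so the concern about ATAC transfer doesn't apply.

I'll apply the same quality filters and normalization to both datasets and remove doublets. I'll hold out one reference animal, train the embedding with cross-entropy on the remaining labels, and check recall for each type in that animal. Then I'll predict labels for the eight samples, confirm that the usual markers fall where they should, and tabulate the counts.

The classifier stays in, and I'll run the plan as written.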